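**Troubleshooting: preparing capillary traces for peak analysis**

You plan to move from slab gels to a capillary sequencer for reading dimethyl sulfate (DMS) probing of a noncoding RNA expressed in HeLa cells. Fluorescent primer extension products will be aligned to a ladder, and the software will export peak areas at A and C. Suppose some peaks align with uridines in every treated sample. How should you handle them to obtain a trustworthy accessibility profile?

**Action:** Export all four bases before any mask is applied. Retain U and G peaks that exceed the untreated trace in at least three experiments, and compare the uridines with known modification sites.

**Possible cause:** Reproducible U stops often coincide with pseudouridines in human telomerase RNA overexpressed in HEK293 cells, likely because the modified base reacts more readily with DMS. Findings differ between labs, so test whether this applies to your RNA and cells. The default export would erase the evidence, and blaming an unusual fold would be premature.

**Check:** Prepare cellular RNA without DMS exposure, and split it for reactions with and without the carbodiimide CMCT. Treat an unmodified transcript with CMCT too. Strip adducts from ordinary G and U for four hours at 37 °C and pH 10.4, then run the extension products. Call a probable pseudouridine where only CMCT-treated cellular RNA gives a peak. Consider local environment where none appears, and leave peaks shared with either control unassigned.

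**Resolution:** Restrain folding with A and C, and label the U peaks as possible pseudouridines pending that check.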